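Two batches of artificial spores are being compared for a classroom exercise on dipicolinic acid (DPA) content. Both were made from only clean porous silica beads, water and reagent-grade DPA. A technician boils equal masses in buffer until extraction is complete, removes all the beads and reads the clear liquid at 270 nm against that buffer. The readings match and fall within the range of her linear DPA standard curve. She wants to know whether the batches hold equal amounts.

Absorbances add, so a buffer-blanked reading is A = kc + B, where k is the standard curve's slope, c is DPA concentration and B comes from other extracted substances.

With real spores, proteins and nucleotides can make B large and different between preparations. Equal A then need not mean equal c, which calls for unboiled controls and terbium fluorescence.

Here, DPA is the only ingredient that absorbs at 270 nm, so B is effectively zero. Hence c = A/k, and DPA per gram = c × extract volume / bead mass. The matching readings do show equal loading.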